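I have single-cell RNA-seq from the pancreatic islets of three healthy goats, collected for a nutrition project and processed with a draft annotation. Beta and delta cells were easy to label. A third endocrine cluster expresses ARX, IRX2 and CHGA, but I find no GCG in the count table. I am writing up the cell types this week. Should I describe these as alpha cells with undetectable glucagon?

That description could report glucagon as absent when its counts are sitting under an unrelated symbol. Imperfect annotations can do this: horse tryptase appears to have been named RET. Searching for GCG would never reveal such an error.

Rank the ARX-positive cluster's markers by fold change and note any leading name that seems out of place in islets. Translate that gene from your own reference and align it with human preproglucagon, which has 180 residues. Relabel it only if homology is high, the glucagon segment is conserved and expression follows ARX. Report both names.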